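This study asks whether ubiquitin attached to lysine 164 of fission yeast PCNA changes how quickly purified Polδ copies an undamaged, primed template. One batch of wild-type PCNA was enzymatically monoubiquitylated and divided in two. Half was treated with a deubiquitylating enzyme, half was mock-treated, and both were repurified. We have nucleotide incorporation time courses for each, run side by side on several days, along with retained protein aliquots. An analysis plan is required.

A difference between two clamps can be credited to a modification when nothing else distinguishes them. That condition fails with pcn1-K164R, which behaves as partly defective PCNA in fission yeast. Its slow bulk replication is not reproduced by deleting Rad18, nor its reduced bound Polε by deleting Rad18 or Pli1, so work with that allele needs ligase-deletion controls.

Both of our preparations come from the same wild-type protein. There is no substitution to account for, and we will compare them directly.

1. We will run the retained aliquots on a denaturing gel to confirm ubiquitin removal, intact protein and matched PCNA concentrations.
2. We will subtract the zero-time background from each reading and convert the signal to nucleotides incorporated per template.
3. We will fit a straight line to the initial linear portion of each time course, using the same rule to choose the window for both preparations.
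4. For each day, we will calculate R as the ubiquitylated slope divided by the deubiquitylated slope.
5. We will average log R across days, calculate its 95% t interval, and back-transform both. This interval describes assay variation for one protein batch.
6. We will report the ratio as the effect of attached ubiquitin under these reaction conditions. If the interval includes one, we will state how large an effect remains compatible with the data.

The conclusion will be limited to the purified system. In cells, losing ubiquitylation has modest consequences, seen in rad18Δ as delayed late regions, less loaded PCNA and more single-stranded gaps. The proposal that it helps Polδ complete Okazaki fragments is still a model, which an incorporation rate cannot settle. The cellular evidence is also mixed across groups, so anyone extending our result to cells should check those phenotypes in their own strains.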